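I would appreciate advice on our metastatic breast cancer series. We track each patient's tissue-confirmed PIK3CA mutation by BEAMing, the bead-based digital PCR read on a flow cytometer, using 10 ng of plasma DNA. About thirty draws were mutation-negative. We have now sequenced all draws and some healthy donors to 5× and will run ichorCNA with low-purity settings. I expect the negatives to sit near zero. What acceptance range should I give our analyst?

Do not set an upper limit from BEAMing. Like droplet PCR, it examines one locus, and a negative draw can still carry substantial tumor DNA. An acceptance limit could discard real signal. Separately, ichorCNA sometimes plateaus around 5% despite your depth and settings, although many datasets fall below 3% or to zero.

1. Measure your own floor, which matters most. Reserve some donors from the reference panel and analyze them alongside patient draws independently known to have low burden. Donors alone can score several points too low, and a negative BEAMing result alone does not qualify a draw as a control.
2. Correlate ichorCNA with BEAMing within each quartile of positive allele fractions, since high values can disguise poor agreement at the bottom. Mark any plateau as unquantifiable, and do not read zero as tumor-free.
3. Keep negatives clearly above the floor as plausibly real. Check their copy number profiles against tissue, adjacent draws and disease course. How often such misses occur, and why, remains uncertain.
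4. Calculate the probability of sampling no mutant molecules as exp(−300 × nanograms × expected allele fraction). A 12% tumor fraction suggests an allele fraction near 0.06, giving exp(−180) at your input. Too little DNA would not explain that miss.
5. If you need values below the floor, compute GC-corrected ratios of 100–150 bp to 151–220 bp fragments in 5 Mb bins. Train a random forest to predict BEAMing allele fraction from their first two principal components, chromosome-arm aneuploidy summaries and the weights of a normal mixture fitted to fragment lengths. Doubling its output approximates tumor fraction for diploid heterozygous mutations.
6. Validate by leaving out whole patients and examining the low range separately. This model shares reads with ichorCNA, so agreement is not independent confirmation, and its performance in tumors with few copy number changes is unestablished.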